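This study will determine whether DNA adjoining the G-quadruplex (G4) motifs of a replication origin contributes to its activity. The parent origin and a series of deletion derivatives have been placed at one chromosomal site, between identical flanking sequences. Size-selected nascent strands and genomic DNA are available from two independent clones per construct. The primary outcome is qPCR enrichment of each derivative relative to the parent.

Constructs will be compared at the same motif-to-amplicon distance, even where this requires different primers. A shared amplicon would lie nearer the motifs after deletion and could exaggerate activity. Long strands do not remove this dependence, which can reach about twofold over less than 200 bp. Because that estimate is thinly supported, it will not be used as a correction factor.

Distance will run downstream along the G-rich strand, from the last required G4's 3′ end to the amplicon midpoint. For a construct with L bp before the common flank, an insert-specific amplicon will be centred D − L bp into that flank. D will be 330 bp if primer design permits, matched within about 20 bp.

Each pair will be calibrated on the corresponding genomic DNA. Enrichment will be expressed against a strong endogenous origin in the same preparation, adjusted for copy number, with background measured about 5 kb away.

Every pair will be run wherever its target exists. A change in strength will require consistent differences at several matched distances. Shifted or broadened profiles will not be ranked from one amplicon.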